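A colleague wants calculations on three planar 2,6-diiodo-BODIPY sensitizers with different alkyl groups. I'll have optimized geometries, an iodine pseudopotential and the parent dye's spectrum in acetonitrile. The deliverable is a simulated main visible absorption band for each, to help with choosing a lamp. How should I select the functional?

My instinct is to calibrate on the bright band. That misleads when the prediction depends on states of another kind, which the calibration never tests. Triplet formation in these dyes is such a case. Its strong couplings involve high iodine lone-pair charge-transfer states, which B3LYP underestimates by over 1 eV, so dynamics requires a benchmark covering those and the C–I σ* states.

Here, though, the thing predicted is the bright ππ* singlet itself. Calibration and target are the same kind of state, and B3LYP describes it well in iodinated BODIPY. I'll compute the lowest few singlets with B3LYP and a triple-zeta basis, align the parent's band with its spectrum, and apply that shift to all three dyes.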